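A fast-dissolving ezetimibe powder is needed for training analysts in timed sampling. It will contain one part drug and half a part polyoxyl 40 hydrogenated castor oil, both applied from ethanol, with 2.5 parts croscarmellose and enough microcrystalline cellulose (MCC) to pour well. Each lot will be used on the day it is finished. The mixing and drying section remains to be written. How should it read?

Shelf life, the standard anxiety with dispersions, hardly matters for same-day use. The open question is whether an ingredient needed only for handling should meet the solvent. Anything present during evaporation may be built into the granules and alter how they release their load. Here that ingredient is MCC, and including it early can halve ten-minute release, which trainees might blame on their technique.

Other formulations gain on a dry blend when dried with MCC, and experience differs across labs. Good solubility or low crystallinity cannot certify speed, so include a direct check.

1. Dissolve drug and surfactant in minimal ethanol, and knead with only the croscarmellose.
2. Dry for a day at 40 °C and keep the 0.3–0.85 mm granules.
3. Add dry MCC, starting near ten parts, until Carr's index is about 20% or lower.
4. Before adopting the method, compare early release with a dry blend and with an identical, equally sieved formula dried with its MCC.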